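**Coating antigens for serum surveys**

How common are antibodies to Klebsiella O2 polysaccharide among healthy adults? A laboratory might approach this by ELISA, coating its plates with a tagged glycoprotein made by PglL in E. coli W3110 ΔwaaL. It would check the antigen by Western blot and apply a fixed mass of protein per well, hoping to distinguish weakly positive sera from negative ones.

Sensitivity depends on sugar per well, which protein mass does not reveal. Although waaL-only hosts suit some systems, their remaining wbbH-wbbL genes inhibit PglL-O2 glycosylation. About 10% of carrier may bear sugar, versus about 90% after deletion.

First quantify the glycosylated ladder as a share of all carrier on an unsaturated anti-tag blot of induced lysate, including a PglL-free control. Keep the host if the ladder dominates. Otherwise, establish that O2 is synthesised, delete the block, and compare conversion and yield against the original. Coat the plates with antigen from the better producer.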